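Generative models of the human connectome are usually ranked by max(KS), the largest Kolmogorov–Smirnov distance across the degree, clustering, betweenness and edge-length distributions. Reading a low value as proof that a model reproduces the connectome, or has the right wiring rule, is unsafe. Models can score within the range between real people while misplacing hubs and missing more than nine in ten long edges within a hemisphere. Even spatially smoothed random features can score as well as biological ones.

Measure the placement of edges and hubs separately. This exposes failures that max(KS) hides, whatever their cause, but does not repair them.

1. Generate 100 binary networks per fitted model, with the same nodes and edge count as the empirical network, and compute max(KS).
2. Report the Spearman correlation between model and empirical nodal degrees.
3. Report the fraction of real edges recovered and the fraction of generated edges that are false, at lengths below 30, 30–90 and above 90 mm.
4. Fit a distance-only baseline and a random-similarity baseline, using 20 random maps smoothed by five rounds of neighbor averaging.
5. Compare max(KS), edge overlap (Jaccard index) and degree correlation with the values between pairs of real individuals at the same parcellation and density.

KS statistics compare distributions and ignore which node holds which value. In a human cortical consensus network, length-matched rewiring of short edges raises max(KS) faster than rewiring of long edges, because it shifts the clustering distribution, which sets the maximum. Yet rewiring long edges does more to lower the degree correlation, and mid-range edges also shape degree. A good score does not certify short edges either, since it may reflect only realistic clustering and length distributions.

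To check existing work, compute degree correlation and recovery by length for your best-scoring networks. Poor values limit your claim to a match of distributions, while values approaching those between real individuals mean the score is not hiding this failure.

The rewiring asymmetry is established for one binary consensus hemisphere. Good scores with poor placement occur across model formulations and in individual and whole-brain networks, all from Human Connectome Project data, although some whole-brain models recover interhemispheric edges well. Models of primate tract-tracing networks also miss hub locations and long edges. Weighted and subcortical networks are untested, so measure placement there without presuming success or failure.

By default, treat max(KS) as a measure of distributional similarity only, and report degree correlation, edge recovery and false discoveries by length alongside it, benchmarked against random features and real individuals.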